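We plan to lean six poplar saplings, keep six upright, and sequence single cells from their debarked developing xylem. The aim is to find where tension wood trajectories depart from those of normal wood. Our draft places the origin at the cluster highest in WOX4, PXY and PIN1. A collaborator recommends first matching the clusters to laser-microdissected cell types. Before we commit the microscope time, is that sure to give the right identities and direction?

No. Matching is workable in *Populus trichocarpa*, but it has not been shown to beat markers. The concern is that the proposed origin may be ray parenchyma, so a late ray response could be read as an early response to leaning. Support for that swap is slim and varies by lab, so we will test our own cells.

**Screen the origin.** This matters most. Within each treatment, we will score photosynthesis, meristem-initiation and ANT expression across clusters. Photosynthesis alone makes the cluster a putative ray and excludes it as root. High meristem and low photosynthesis scores keep it eligible, with or without ANT. Anything else calls for subclustering, with no direction assigned until references include cambium.

**Collect references.** We will dehydrate 16-micrometer cryosections in 99.5% ethanol, then capture fibers from transverse sections and pitted vessels and central rays from tangential ones. Each slide will supply one type within 30 minutes.

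**Sequence them.** We will amplify and sequence mRNA from three replicates per type, each about 1.6 square millimeters, budgeting roughly sixfold more collection time for rays.

**Assign identities.** We will calculate Pearson correlations between each cell's UMI counts and each reference's mean TPM. We will also count genes upregulated both in a cluster versus all remaining cells and in a reference versus the other two, requiring adjusted P below 0.05, at least twofold enrichment and reference mean TPM above 4. Labels require both measures to agree.

**Review the biology.** We expect photosynthesis genes in rays, the most abundant expansin in vessels, and secondary-wall genes, particularly monolignol genes, in normal fibers. Moderate monolignol expression is compatible with rays.

**Orient and compare.** We will seek separate ray and fusiform origins at meristem-initiation peaks, with cellulose and hemicellulose genes climbing toward vessels and fibers, and compare that order with serial-section expression. Using these as hypothesized directions, we will contrast leaning and upright trees one lineage at a time.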